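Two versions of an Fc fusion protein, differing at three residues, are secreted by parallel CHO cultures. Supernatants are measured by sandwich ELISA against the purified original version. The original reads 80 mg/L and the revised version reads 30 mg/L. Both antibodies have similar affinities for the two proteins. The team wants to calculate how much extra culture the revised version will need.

Signal requires capture followed by detection of the captured molecule. Write it as S = f(rc), where f is the original's curve, c is concentration and r is relative response. Single-antibody affinities cannot establish r, since capture might reshape the detection site.

Inverting the curve returns rc. Diluting by d returns rc/d, so linearity holds even with a fourfold error.

Separating r from c therefore requires a known concentration. Purify the revised protein, quantify it by A280 and calculate r = apparent/known. Before enlarging cultures, use that material as its standard, or divide old readings by r if r is constant across dilutions.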